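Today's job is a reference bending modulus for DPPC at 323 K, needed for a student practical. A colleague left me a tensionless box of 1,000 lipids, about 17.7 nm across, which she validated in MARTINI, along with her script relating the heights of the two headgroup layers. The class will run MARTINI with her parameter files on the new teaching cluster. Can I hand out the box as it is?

An inherited box becomes a problem when the production model's leaflets decouple at a lower wavevector, as happens on moving DPPC to CHARMM36. Our students are keeping the model and lipid she validated, so the decoupling wavevector stays near 1.1 nm⁻¹. Fitting up to 90% of that admits magnitudes of about 0.35, 0.50, 0.71 and 0.79 nm⁻¹. Four are enough for the usual fit of bending modulus, tilt modulus and decoupling wavevector. I will distribute the box unchanged.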